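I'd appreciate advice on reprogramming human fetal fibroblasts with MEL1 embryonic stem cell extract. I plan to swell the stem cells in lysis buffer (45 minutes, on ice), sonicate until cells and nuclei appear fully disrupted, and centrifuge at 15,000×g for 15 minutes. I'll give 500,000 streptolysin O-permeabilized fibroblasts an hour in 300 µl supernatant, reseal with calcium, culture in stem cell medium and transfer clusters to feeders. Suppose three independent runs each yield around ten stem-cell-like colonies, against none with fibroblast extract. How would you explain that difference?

The first alternative I'd consider is that MEL1 cells survive into the extract, since your fibroblast extract control couldn't reveal that. Ten colonies would need at least ten viable survivors per run, and probably far more because dissociated human stem cells plate poorly. They would have to withstand prolonged swelling and sonication, then stay in the supernatant at 15,000×g, which pellets cells very readily. With a cleanly removed supernatant, that is very unlikely.

The handling could also alter fibroblast appearance. Streptolysin O, calcium and lysis buffer stress cells, while stem cell medium and feeders can encourage clustering. However, your control receives all of these and gives no colonies, so they don't explain the difference alone.

I'd attribute the colonies to factors in the stem cell extract pushing a small fraction of fibroblasts towards a stem-like state, at roughly 0.002% of input. Morphology alone doesn't tell you whether that reprogramming is partial or complete. Expand the colonies and check for sustained endogenous OCT4 and NANOG expression after carried-over protein and RNA have decayed, along with promoter demethylation and differentiation into three germ layers. Routine STR profiling against both parental lines will document their origin.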